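After three fruitless rounds of selection, it is easy to decide that a phage library holds no sugar-binding proteins. Yet each round of capturing and regrowing these protein-displaying particles may enrich binders only modestly, possibly because they grip weakly. Rare ones can need six to eight rounds. A stopping point inherited from strong performers makes weaker ones seem absent.

Users of our behavior core face a similar choice.

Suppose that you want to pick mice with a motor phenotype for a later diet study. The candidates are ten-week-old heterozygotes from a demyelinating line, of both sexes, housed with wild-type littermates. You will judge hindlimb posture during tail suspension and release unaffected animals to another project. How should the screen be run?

Whenever you end the test, mice that have yet to respond will be counted with those that never would. The customary 10–30 seconds suits severe disease, as three rounds suit plentiful binders. Your heterozygotes correspond to the rare binders, and you could give away the very mice you need. Unlike selection rounds, however, short suspensions can't be assumed to accumulate, because closure may depend on fatigue.

Mildly affected mice can stay spread for the first minute or two and close only gradually, whereas most wild types remain spread for six. With ethical approval, film one continuous six-minute suspension, stopping for distress. Measure the angle between the hindlimbs at 1–2 and 4–5 minutes on coded videos. There is no universal cutoff, so compare each late angle with your wild-type range before releasing any mouse.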